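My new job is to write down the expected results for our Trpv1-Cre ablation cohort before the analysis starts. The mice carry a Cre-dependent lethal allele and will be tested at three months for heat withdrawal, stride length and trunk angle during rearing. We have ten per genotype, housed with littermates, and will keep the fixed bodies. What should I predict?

Every prediction depends on one marker meaning one kind of cell throughout development. Markers are seldom surveyed that widely, and in overlooked states they turn up on other cells. Reprogrammed rat fat cells, for instance, can acquire the oligodendrocyte marker O4 without fully converting, which inflates the apparent yield.

For us, the overlooked state is prenatal. I expect blunted heat withdrawal, but the ablation may be broader than that suggests, and I could misread a trunk change as a consequence of lost pain sensation.

Trpv1 expression in embryos makes this driver recombine in proprioceptors supplying back muscles and the median motor column. Limb proprioceptors have different molecular profiles, so I predict nearly normal leg spindles and lumbar counts even if back neurons die. I can't predict the number killed, or whether trunk angle changes.

I'll therefore request separate T6–T9 and L3–L4 parvalbumin counts, absolute numbers of innervated erector spinae spindles, and VGLUT1 bouton counts in both motor columns. Any selective deficit should appear in thoracic ganglia, back muscle and the median column.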